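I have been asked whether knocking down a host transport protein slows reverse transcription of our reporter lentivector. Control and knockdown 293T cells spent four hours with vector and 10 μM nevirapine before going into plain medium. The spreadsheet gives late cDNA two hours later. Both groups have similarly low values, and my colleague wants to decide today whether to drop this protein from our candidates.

I cannot drop it yet. Both groups may still have been suppressed, since fresh medium does not ensure that synthesis resumes. That could mask a real difference. The evidence for lingering suppression is limited, so I will check directly. Each group needs untreated, pulsed and continuously treated wells with matching medium changes, assayed for early and late cDNA at removal, hourly and a day later. Using one untreated reference, I will compare recovery slopes with the initial untreated rises. Unless recovery is prompt, I will judge the knockdown from the untreated curves.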